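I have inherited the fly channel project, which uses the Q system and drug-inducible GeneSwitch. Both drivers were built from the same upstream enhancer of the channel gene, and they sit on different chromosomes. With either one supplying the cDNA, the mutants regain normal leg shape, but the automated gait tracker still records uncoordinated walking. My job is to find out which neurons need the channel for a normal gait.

I am tempted to hunt for missed neurons, but these two systems share one enhancer fragment. If that DNA disturbs walking by itself, both rescues could fail while the legs look perfect. I cannot say how likely that is, so I will track otherwise normal flies carrying each driver without an effector against driverless siblings, matching the rescue's copy number and drug treatment. If they stumble, the failed rescues locate nothing. I will then drop the fragment and rescue through an unrelated enhancer, after confirming that it covers the same neurons and leaves gait normal.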